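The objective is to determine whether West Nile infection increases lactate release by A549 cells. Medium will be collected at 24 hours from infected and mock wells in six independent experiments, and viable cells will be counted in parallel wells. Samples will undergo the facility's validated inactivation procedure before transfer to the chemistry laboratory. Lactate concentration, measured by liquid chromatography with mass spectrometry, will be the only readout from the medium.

Heat inactivation of West Nile-infected A549 medium removes detectable infectivity but leaves traces of viral RNA. Those traces matter when vesicles are precipitated and their RNA is interpreted as cargo. For that purpose, RNase A is included at 1 U/mL during 30 minutes at 56°C, and the pellet is assayed for viral RNA.

This study measures only lactate, which withstands such heating and is identified by its retention time and mass. Residual RNA cannot contribute to that signal. The preparation therefore needs only to make the samples safe and to treat them evenly.

1. Equal volumes will be collected from infected wells, mock wells and cell-free wells containing the same batch of medium.
2. Samples will be centrifuged promptly in containment to remove cells and debris.
3. A fixed amount of isotope-labelled lactate will be added to each supernatant as an internal standard.
4. All samples, including mocks and blanks, will be heated in sealed tubes according to the validated procedure, using the volumes and tube type that it specifies.
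5. Inactivation will be confirmed by plaque assay with a positive control. The remaining material will be stored frozen in containment until that result is available.
6. Protein will be precipitated with cold methanol, and the extracts will be injected in random order with calibration standards and pooled quality controls.
7. Concentrations will be calculated from the ratio of lactate to internal standard. The cell-free value will be subtracted, and the remainder multiplied by medium volume and divided by viable cell number.

Replicate wells will be averaged within each experiment. The primary analysis will be a paired comparison of log-transformed lactate release across the six experiments, reported as an infected-to-mock ratio with a 95% confidence interval. Samples will proceed to chemical analysis once inactivation is confirmed, with no RNase step or viral RNA test.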